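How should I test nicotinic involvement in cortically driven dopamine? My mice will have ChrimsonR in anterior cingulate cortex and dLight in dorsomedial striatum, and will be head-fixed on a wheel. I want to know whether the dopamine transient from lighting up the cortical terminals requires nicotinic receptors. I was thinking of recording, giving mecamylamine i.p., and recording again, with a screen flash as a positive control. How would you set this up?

Best answer: Deliver the blocker where you record. At 10 mg/kg i.p., expect the flash response to fall by more than half while the terminal response barely moves. Local infusion removes roughly 60% of that terminal response, so injection probably misses a nicotinic component even when your positive control works.

Implant an optofluid cannula, which carries both a fiber and a drug channel. Take a 7.5-minute baseline, stimulating every 30 seconds with one, three or ten 10 ms pulses (625 nm, 5.5 mW, trains at 20 Hz). Start mecamylamine at 2 µg/µL and 0.06 µL/min, and record again after about 10 minutes of flow. Give the same mice matching saline infusions and compare the fraction of baseline remaining.

Copy those settings before adjusting any. The two protocols differ in dose, delay and handling as well as route, and it is unsettled why they disagree.

For specificity, try infusing an unrelated blocker such as DHβE. If both drugs reduce the transient more than saline does, report evidence for a nicotinic component.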